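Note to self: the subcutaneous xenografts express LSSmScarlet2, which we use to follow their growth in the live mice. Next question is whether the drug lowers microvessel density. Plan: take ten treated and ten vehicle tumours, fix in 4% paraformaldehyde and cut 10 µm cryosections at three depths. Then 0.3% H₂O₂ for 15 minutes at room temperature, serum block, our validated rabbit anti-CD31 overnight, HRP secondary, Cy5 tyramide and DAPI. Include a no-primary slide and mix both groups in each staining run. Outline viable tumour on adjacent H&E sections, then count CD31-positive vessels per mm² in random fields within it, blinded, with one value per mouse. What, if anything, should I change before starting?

The tumours carry LSSmScarlet2, so the first thing to consider is whether fluorescence surviving fixation could be mistaken for CD31. This protein is excited by blue light and emits in the orange-red. Its emission tail may reach the far red, but Cy5 is excited at around 640 nm, where the protein should absorb essentially nothing. With ordinary separate DAPI and Cy5 acquisition, I see no reason to change the dye or bleach the reporter.

Endogenous peroxidase matters more, because tyramide amplifies it and these tumours will contain red cells and myeloid cells. The peroxide step is mild, but it is a reasonable quench for thin fixed sections, and the no-primary slide will reveal anything left over. A harsher treatment could damage the sections for no demonstrated benefit. The primary is a validated rabbit antibody, so endogenous mouse immunoglobulin should not trouble an anti-rabbit secondary.

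Tyramide deposition could thicken vessel outlines, which would matter for stained area or intensity. I am counting vessels, though, and mixing the groups within each run spreads any variation in amplification across both.

The drug might increase necrosis and so lower whole-section counts without changing the density in living tissue. Outlining viable tumour on adjacent H&E sections deals with that. Three depths and random fields cover uneven vascularity, blinding limits counting bias, and one value per mouse gives the correct unit of analysis. CD31 will not tell me which vessels are perfused, but my question is about density. Ten mice per group could miss a small effect, which the confidence interval will make apparent.

I will go ahead with the plan as written. In the first run I will inspect the no-primary slide already included, using the same Cy5 settings as for the stained sections and paying attention to bloody areas, before staining the rest. That one control covers both residual peroxidase and unexpected reporter signal. I am fairly confident it will be clean and that the counts will give a fair comparison between the groups.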